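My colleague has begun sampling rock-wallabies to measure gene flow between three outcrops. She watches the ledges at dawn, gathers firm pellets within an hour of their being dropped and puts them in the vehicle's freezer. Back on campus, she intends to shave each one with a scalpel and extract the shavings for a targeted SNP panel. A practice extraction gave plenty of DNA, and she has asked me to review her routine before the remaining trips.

She should wash the pellets before anything is frozen. Freezing and shaving seems to protect the host cells on the surface, yet it can leave roughly two thirds of loci uncalled. Her DNA yield offers little reassurance, because it includes microbes and food plants.

On the next trip, she should carry wide tubes holding the kit's starting volume of lysis buffer, which is 800 µL of CD1 for PowerFecal Pro. Each fresh pellet gets its own tube and is shaken so that the whole surface is washed without crumbling. The shaking is essential. She then removes the pellet, freezes the liquid at −20°C, brings it home frozen and puts it directly into the kit's first step within a month.

Washing can approach the call rates of tissue, but the evidence is limited to koalas and one kit. She should therefore first try both routines on pellets from the same wallabies, comparing the fraction of loci uncalled, the number of usable samples and the agreement between replicates.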